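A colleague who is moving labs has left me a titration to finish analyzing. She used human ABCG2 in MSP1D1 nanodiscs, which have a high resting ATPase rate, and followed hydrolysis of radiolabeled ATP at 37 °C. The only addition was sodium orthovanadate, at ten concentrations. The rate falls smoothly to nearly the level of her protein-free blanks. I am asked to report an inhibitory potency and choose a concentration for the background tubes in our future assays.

Before calling a falling curve inhibition, I should ask whether the additive could be cargo. A transported drug can depress hydrolysis in nanodiscs when it occupies the drug cavity and makes the cycle slower than the fast empty one. Topotecan does that to ABCG2, even though it stimulates the protein in liposomes.

Here, though, the only addition was orthovanadate. It mimics phosphate and traps ADP at the catalytic sites, and there is no drug in these tubes to create a slower loaded cycle. The decline is ordinary inhibition, and I need neither a liposome comparison nor an uptake assay to interpret it.

I will subtract the blanks, take initial rates and fit v = bottom + (top − bottom) / (1 + ([I]/IC50)^h), where [I] is the vanadate concentration and h is the slope factor. After checking that the points define both plateaus, I will report the IC50 with its uncertainty, the temperature and the ATP concentration. For the background tubes, I will choose a concentration comfortably on the lower plateau.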